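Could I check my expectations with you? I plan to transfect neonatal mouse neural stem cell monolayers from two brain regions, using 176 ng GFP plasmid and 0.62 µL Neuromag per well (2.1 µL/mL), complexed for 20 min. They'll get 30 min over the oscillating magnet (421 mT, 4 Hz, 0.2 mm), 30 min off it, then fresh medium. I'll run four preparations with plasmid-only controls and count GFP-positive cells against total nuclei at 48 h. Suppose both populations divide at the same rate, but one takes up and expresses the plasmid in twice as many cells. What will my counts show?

I'm treating your readout as a fraction, GFP-positive cells over all nuclei, and asking what could change that fraction unequally between delivery and counting.

My first concern is that the particles or the magnet could kill cells or impair their self-renewal. To erase a twofold difference, treatment would have to remove about half the expressing cells selectively from the better-transfected population, or cost them a whole division. Your dose is modest, about 0.6 µL in 0.3 mL, and the medium is replaced after an hour. A 421 mT field moving 0.2 mm at 4 Hz mainly helps bring complexes onto the cells and encourages uptake, and is unlikely to injure them appreciably. With division rates also equal, I see little room for an effect that large. Similar nuclear counts and few pyknotic nuclei relative to your plasmid-only wells would confirm this.

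I also wonder about dilution, since the plasmid does not replicate as the cells divide. Over 48 hours, though, there will be only roughly one to three divisions, and daughters inherit both plasmid and fairly stable GFP protein. Positive and negative cells both multiply, so growth itself preserves the fraction. Some dim cells may slip below your threshold, but with equal division rates that loss should be similar in both populations, unless one expresses far less per cell, which nothing here suggests.

I therefore expect your counts to show about twice the percentage of GFP-positive cells in the more receptive population. For illustration, 15% in one would correspond to about 30% in the other, although the absolute levels can't be predicted from these details. Plasmid-only wells should contain almost no positive cells, and total nuclei should be similar between regions if you seed equally.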